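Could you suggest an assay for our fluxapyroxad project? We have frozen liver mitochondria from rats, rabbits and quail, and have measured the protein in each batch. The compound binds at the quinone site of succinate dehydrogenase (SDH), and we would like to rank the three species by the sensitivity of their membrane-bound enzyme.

Most people would try dichlorophenolindophenol with decylubiquinone, but added quinone competes with fluxapyroxad and could distort your ranking. Leave it out and measure succinate:cytochrome c reductase. Dilute the preparations to equal uninhibited SDH activity, which equal protein doesn't guarantee. Preincubate with succinate, then inhibitor, with cyanide and rotenone present. Add oxidized cytochrome c, read at 550 nm and fit IC50s to the malonate-sensitive rates. Repeat in each species using glycerol-3-phosphate, which bypasses SDH but shares endogenous quinone and complex III. A much higher IC50 implicates SDH. Otherwise, complex III may contribute.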